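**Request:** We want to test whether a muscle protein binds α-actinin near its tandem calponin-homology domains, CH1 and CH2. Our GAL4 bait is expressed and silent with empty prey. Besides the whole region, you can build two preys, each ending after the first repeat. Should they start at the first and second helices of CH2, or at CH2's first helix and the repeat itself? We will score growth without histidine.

**Reply:** Self-activation is what people usually fear, but your empty-prey control deals with it.

What interests us is that the second option treats each domain as indivisible. If a domain contains both a binding surface and something that suppresses it, keeping it hides the activity and discarding it destroys the activity. Enhancer mapping has a comparable pattern: one mutation silences a reporter, and only a further mutation, removing a repressor's sites, reveals that the remaining DNA still works.

Your possible suppressor is CH2's first helix. Every prey in the second option either includes it or lacks CH2 altogether, so all could be negative despite a real site. The evidence comes from the related β-spectrins, however, and for α-actinin this is only a suspicion.

We recommend the first option. In βII-spectrin, deleting CH1 leaves paralemmin-1 binding barely detectable, while also deleting that helix makes it strong, probably by exposing the site. Send us a structure or alignment so that we can start one prey immediately after the helix. Its matched partner will cover binding that needs intact CH2. We'll check expression and compare them across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, since GAL4 thresholds may differ from LexA's. Inhibition should show as greater tolerance in the shorter prey, which we would then check for specificity with bait point mutants.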